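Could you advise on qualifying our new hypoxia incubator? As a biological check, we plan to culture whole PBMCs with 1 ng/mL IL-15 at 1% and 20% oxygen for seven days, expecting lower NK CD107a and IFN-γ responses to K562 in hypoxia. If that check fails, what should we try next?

Your verdict hangs on one late observation, and cultures can pass through the state you want and leave it behind. Dog stem cells, for example, produce blood progenitors around day seven that can be missing by day nine, for unknown reasons.

Your temporary state is the difference between arms, so you could condemn a working incubator.

Repeat with a day 3 challenge, when both markers are suppressed in whole PBMCs. By day 7, degranulation is comparable and IFN-γ runs higher in hypoxia, probably because the normoxic controls divide and make less. Use a few donors, skip NK enrichment, and keep the five-hour challenge at each assigned oxygen level. For a day 7 check, measure K562 death, which should still be lower in hypoxia.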